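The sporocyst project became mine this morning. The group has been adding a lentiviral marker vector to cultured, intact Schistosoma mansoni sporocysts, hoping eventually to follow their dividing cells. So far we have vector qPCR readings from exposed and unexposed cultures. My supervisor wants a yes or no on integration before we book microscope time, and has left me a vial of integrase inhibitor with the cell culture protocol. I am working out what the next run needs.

My first instinct is to add the inhibitor and look for a drop, but what would I conclude without one? In intact schistosomula, an integrase inhibitor, AZT and even nevirapine, which needs no activation, can all leave roughly the untreated provirus signal while sequencing supports integration. Ordering another drug class would not reliably help. That evidence is slim and concerns another stage, so I will test sporocyst sensitivity as a side question, checking the same stocks in mammalian cells.

The real answer needs controls that work regardless of drug delivery. I will give one culture DNase-treated vector and another the same dose after two hours at 65°C. At 24–48 hours, early and late cDNA should be near background in the second culture, and provirus should be clearly higher in the first.

That still leaves unintegrated DNA, so I also need junction reads. I want the vector's terminal CA directly beside at least 30 uniquely mapped host bases, at mapping quality 30. With those and a heat-sensitive signal, I can say yes to integration. I will check marker expression before booking the microscope.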